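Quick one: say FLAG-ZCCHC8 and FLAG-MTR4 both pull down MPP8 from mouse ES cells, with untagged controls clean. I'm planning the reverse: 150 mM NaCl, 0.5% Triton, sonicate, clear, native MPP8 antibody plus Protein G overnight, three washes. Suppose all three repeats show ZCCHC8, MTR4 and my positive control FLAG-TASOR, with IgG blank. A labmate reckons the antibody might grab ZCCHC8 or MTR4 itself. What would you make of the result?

Your labmate is right that a blank IgG lane can't exclude cross-reactivity, since that would be a property of the MPP8 antibody itself. If this were your only pull-down, it would deserve a check. But you already recover MPP8 with both FLAG-ZCCHC8 and FLAG-MTR4, where the capture is done by anti-FLAG and the untagged controls are clean. Stray binding by the MPP8 antibody can't explain why MPP8 came down on those beads.

For the objection to overturn your conclusion, the antibody would have to grab one of the very proteins you had independently linked to MPP8, and both FLAG experiments would need a separate artefact of their own. That is a poor explanation next to a real association, especially with TASOR showing that the antibody recovers MPP8's known partner as it should.

I'd take the result as reciprocal confirmation that MPP8 associates with ZCCHC8 and MTR4 in ES cell extracts. As with any co-IP, that doesn't imply direct binding, but you can report the association with confidence.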